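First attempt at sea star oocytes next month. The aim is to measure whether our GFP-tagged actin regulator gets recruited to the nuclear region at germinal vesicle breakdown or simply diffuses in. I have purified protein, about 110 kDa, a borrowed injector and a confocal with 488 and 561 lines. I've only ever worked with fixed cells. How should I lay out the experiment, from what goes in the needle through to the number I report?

Co-inject your protein with a red dextran and report how much more the protein accumulates in the nuclear region. The yolk-free nuclear space makes even passive molecules look brighter, so GFP alone cannot show recruitment.

1. Start with 2 to 5 mg/ml protein and 1 mg/ml neutral 70 kDa Texas Red or rhodamine dextran in an azide-free HEPES and KCl buffer. This dextran stays outside the intact nucleus, so its entry also times breakdown. Spin for ten minutes at top speed in a cold microfuge to prevent clogs.
2. Remove follicle cells in calcium-free seawater, then keep oocytes in filtered seawater, around 16 to 20 °C for Patiria. Check that most of the batch matures.
3. Hold oocytes in a coverslip chamber and inject 1 to 2% of their volume into the cytoplasm. Allow 30 to 60 minutes for spreading. Practice with dextran alone for a few days first.
4. Add 1 to 10 µM 1-methyladenine, and expect breakdown in roughly 15 to 30 minutes.
5. Image one plane through the nucleus every 5 to 10 seconds, from before breakdown until 15 minutes after. Use a 40x water objective, sequential 488 and 561 excitation, low power and no saturation.
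6. Include single-label oocytes for bleed-through, uninjected ones for background and normal timing, and GFP plus dextran as a negative control for the plateau. Run that control early, since dextran itself accumulates in the spindle region of C. elegans embryos, though sea stars may differ. If its nuclear to cytoplasmic ratio settles above free GFP's, dividing by it would understate recruitment, so try red-labeled polyethylene glycol (PEG) and check it the same way.
7. Subtract background, calculate nuclear over cytoplasmic intensity in each channel, and divide the green ratio by the red. Report this at a preset time, say five minutes after dextran entry, with a confidence interval and the full curves. Aim for 15 oocytes across three females.

If the tracer checks out, a value near 1 is consistent with diffusion, while one staying above the GFP control supports recruitment. Early differences can simply reflect different entry rates. Measure the nuclear rim separately too, because a transient actin shell forms there at breakdown, and a whole-nucleus average could miss recruitment to it.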